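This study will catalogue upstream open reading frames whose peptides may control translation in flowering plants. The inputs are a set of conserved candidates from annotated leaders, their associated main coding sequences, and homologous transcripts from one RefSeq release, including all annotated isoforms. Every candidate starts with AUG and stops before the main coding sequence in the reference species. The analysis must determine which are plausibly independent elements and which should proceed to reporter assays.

For candidates with at least ten homologous transcripts, we will calculate the proportion in which the uORF match falls within the largest ORF. Fusion in distant taxa will not itself trigger exclusion, because authentic regulators can show it in approximately one transcript in four.

Proportions of 0.3 or higher will be set aside. Because this threshold has no measured error rates, we will first score established regulatory families and verify that it retains them all. Candidates narrowly passing will be reported as unresolved and will remain eligible for the assays.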